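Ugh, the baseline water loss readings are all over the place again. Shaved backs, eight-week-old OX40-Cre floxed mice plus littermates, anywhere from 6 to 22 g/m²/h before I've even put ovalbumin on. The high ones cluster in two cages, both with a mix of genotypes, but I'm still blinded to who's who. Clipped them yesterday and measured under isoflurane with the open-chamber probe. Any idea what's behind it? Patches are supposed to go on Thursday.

My best bet is something in those two cages, particularly clipper damage or damp bedding. With mixed genotypes in both, handling or housing is likelier than genotype, so stay blinded.

1. Clipping can raise water loss for a couple of days without visible nicks. Check whether those cages were clipped last or by someone else, look for redness, and allow 48 to 72 hours to recover.
2. A leaking bottle or wet bedding leaves moisture on the skin. Replace it and remeasure once they're dry.
3. Fighting or scratching damages the barrier, so look for scabs, especially in males, and separate aggressors.
4. Measurement conditions may have drifted between cages. Open chambers are sensitive to draughts, including nose cone flow, and to warming pads. Use a draught shield and standardise warming and time under anaesthetic.

Tomorrow, acclimatise them for 20 to 30 minutes, then alternate mice from high and low cages, taking three stable readings each. If the difference disappears, it was transient irritation or technique. If it persists only at particular spots, suspect local injury. If whole backs stay high, have a colleague check against genotype, because OX40-Cre also recombines in epidermis and could affect the barrier directly.

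Go ahead on Thursday if the skin is intact and readings settle near your low cages, roughly 5 to 10 g/m²/h. Otherwise, delay the whole cohort a few days without reclipping, since barrier damage changes ovalbumin sensitisation.

Even with normal baselines, check deletion in sorted keratinocytes before crediting an ovalbumin phenotype to T cells, since floxed alleles vary. If it's deleted there, confirm the phenotype using marrow chimeras in Cre-negative hosts.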